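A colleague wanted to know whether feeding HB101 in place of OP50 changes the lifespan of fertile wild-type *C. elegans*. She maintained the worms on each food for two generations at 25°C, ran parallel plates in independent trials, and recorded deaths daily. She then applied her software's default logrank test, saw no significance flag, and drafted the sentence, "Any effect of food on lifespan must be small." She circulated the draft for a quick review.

Bacterial diet at 25°C chiefly alters deaths in early adulthood, with survival curves meeting or crossing later. Logrank can therefore miss a substantial change in mean lifespan, and its p-value sets no upper limit on that change.

She should replace her sentence with the Kaplan-Meier mean difference and its confidence interval. She should also run the early-weighted Wilcoxon test, `survdiff(Surv(day, dead) ~ food + strata(trial), data = assay, rho = 1)`, and report it as post hoc beside logrank. A new trial, with Wilcoxon named as primary in advance, should confirm any difference.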